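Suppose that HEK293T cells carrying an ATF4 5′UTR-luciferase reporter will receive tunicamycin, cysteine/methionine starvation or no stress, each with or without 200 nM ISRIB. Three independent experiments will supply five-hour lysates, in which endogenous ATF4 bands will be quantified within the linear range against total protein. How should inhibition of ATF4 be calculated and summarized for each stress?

Starvation might shift a housekeeping protein, but normalization here is to total protein.

Comparisons across treatments can mislead when a substitute measurement is faithful under only one of them. These cells contain such a substitute: ISRIB can abolish their reporter's response to starvation while merely reducing ATF4, although the two agree under tunicamycin. For that error to enter, however, protein must be inferred from luciferase. Every number here comes from ATF4 itself.

The ordinary analysis therefore applies. For each stress in each experiment, calculate (S − I)/(S − U), where S is the stressed band, I is stressed plus inhibitor, and U is unstressed. Show the three values for each stress with their mean.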